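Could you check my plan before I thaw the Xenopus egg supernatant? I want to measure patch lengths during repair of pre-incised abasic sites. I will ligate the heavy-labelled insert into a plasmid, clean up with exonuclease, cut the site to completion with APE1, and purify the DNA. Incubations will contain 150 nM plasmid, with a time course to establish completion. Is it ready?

I paused at the ligation, since the way DNA is prepared can bias how it is repaired. Ligase leaves circles relaxed, and with an intact lesion this extract then makes far fewer long patches than it does on supercoiled DNA.

For that difference to exist, though, both strands must be continuous when the plasmid meets the extract. Yours will be nicked and free to swivel, so any supercoils introduced beforehand would be gone. Gyrase treatment would add nothing.

Go ahead as written, taking your measurements once repair has plateaued, and describe the result as the distribution for pre-incised sites in that sequence.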